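When does a reassuring sign promise too much?

In aging fruit fly mutants that fly poorly, nerve branches on the flight muscles often keep their length, or grow, while their synapses deteriorate. A membrane stain shows the branches either way, so the decline is missed unless synaptic proteins are stained too.

Larvae with a broadly weakened pathway for making molting hormone can manage one molt on extra cholesterol, probably through leftover enzyme activity. They look rescued until someone follows them to the later stages that they fail to reach.

Each sign is easier to achieve than the outcome it supposedly certifies.

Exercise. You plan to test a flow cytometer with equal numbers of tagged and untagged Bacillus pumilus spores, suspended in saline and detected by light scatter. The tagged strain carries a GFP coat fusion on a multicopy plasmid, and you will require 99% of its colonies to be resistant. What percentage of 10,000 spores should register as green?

Solution. The tempting answer, 50%, again lets an easy test certify a harder achievement. Resistance matches the surviving branch or single molt, while a fluorescent coat needs expression, maturation and attachment as well. Failure at any of these lowers the percentage, and a sound instrument might be blamed.

Suspect less than 50%, by an amount that plating cannot supply. Plasmid-borne exosporium fusions in another Bacillus can leave a substantial fraction dark even above 99% retention, for reasons still unknown. Single-copy chromosomal fusions there are fainter but label over 90%. Make an integrated strain, choose a few hundred of its spores in brightfield, and score fluorescence against untagged spores. If the labeled fraction is p, a sufficiently sensitive cytometer should report about 50p percent.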